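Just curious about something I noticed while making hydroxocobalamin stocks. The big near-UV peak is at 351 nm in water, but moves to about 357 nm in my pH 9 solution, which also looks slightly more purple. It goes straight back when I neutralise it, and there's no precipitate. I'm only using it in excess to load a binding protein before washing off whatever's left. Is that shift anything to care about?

No, that's normal, and your stock is fine. The water bound to the cobalt has a pKa of about 7.8, so in plain water you mostly have aquacobalamin, peaking at 351 nm, and at pH 9 you mostly have hydroxocobalamin, peaking at about 357 nm. The visible bands also move to longer wavelengths, which explains the purple tinge. Going straight back on neutralising is just what that equilibrium should do.

The two forms interconvert rapidly, so the one your protein sees depends on the loading buffer, whatever the pH of the stock was. If binding involves a protein side chain displacing that ligand, it can be slower at pH 9 because hydroxide is harder to displace than water, but with excess cobalamin near neutral pH, I'd carry on as you are.

The shift only really matters when you measure concentration, as the extinction coefficient changes too. Dilute into a buffer at about pH 6 and use roughly 26,000 per molar per centimetre at 351 nm. Binding can shift the spectrum again, so treat that value as approximate for the loaded protein. For storage, keep the stock in water or mildly acidic buffer, frozen and in the dark, since it keeps less well in alkali.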